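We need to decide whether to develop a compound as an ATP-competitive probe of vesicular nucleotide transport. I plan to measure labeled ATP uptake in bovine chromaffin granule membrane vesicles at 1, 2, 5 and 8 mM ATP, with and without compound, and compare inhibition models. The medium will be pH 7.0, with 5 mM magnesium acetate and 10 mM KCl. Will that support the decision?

Change the chloride before you fit any mechanism. In this system, peak uptake requires more chloride as ATP increases. Your 10 mM is above the optimum at 1 mM ATP and below it at 8 mM, so even the control curve is not a simple substrate curve. Apparent changes in Km and Vmax could misclassify the compound.

Use roughly 5, 7, 14 and 20 mM KCl for your four ATP levels, topping each up to equal salt with potassium gluconate. Keep compound and vehicle tubes identical in chloride, counting the counterion if the compound is a hydrochloride.

Maintain ATP with 0.5 mM creatine phosphate plus 10 units of creatine kinase in each 0.5 ml reaction. Phosphoenolpyruvate and millimolar sulfate or phosphate would add inhibition of their own, so omit them. Subtract matched 1 µM concanamycin B blanks.

Separately, test the compound on acidification in 50 to 100 mM KCl, since blocking the pump also reduces uptake. Advance it as a candidate competitor if it spares acidification and rising ATP relieves its inhibition in the chloride-matched series.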